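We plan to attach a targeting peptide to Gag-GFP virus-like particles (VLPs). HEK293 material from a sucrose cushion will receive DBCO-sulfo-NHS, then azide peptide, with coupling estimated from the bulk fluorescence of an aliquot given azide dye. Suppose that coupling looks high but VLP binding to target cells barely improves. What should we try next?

Notice that the evidence for coupling describes the entire mixture. Such totals overestimate one contribution whenever others go uncounted. In sludge tests, carbon loss similarly exaggerates biodegradation, probably because some fragments merely stick to surfaces. Here co-purified extracellular vesicles supply the extra signal, and we might reject a good peptide that most VLPs scarcely carry.

Although released by the same cells, vesicles can acquire almost all the dye, with detectable label on just one VLP in twenty. Before changing peptides, determine the vesicle fraction, f, by fluorescence and scattering counts. Measure dyes per particle in the mixture, M, and in matched mock-transfection vesicles, E. Calculate VLP loading as (M − fE)/(1 − f), propagating errors. If it is indistinguishable from zero and two-colour imaging agrees, try displaying the peptide genetically.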